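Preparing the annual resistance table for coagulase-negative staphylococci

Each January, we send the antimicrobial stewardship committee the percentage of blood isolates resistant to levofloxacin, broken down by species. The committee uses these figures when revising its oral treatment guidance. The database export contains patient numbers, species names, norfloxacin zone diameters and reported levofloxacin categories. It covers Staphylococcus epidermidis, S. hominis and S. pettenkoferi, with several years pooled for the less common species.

These categories arise automatically when software converts norfloxacin zones of 17 mm or more into levofloxacin "susceptible, increased exposure" (I). Because S. pettenkoferi normally gives about 36 mm, resistant isolates can pass at 22–25 mm and lower its apparent resistance rate.

1. Keep one isolate per patient and plot each species separately, because pooling species hides unusually small zones.
2. Retrieve passing S. pettenkoferi isolates below roughly 30 mm and measure levofloxacin minimum inhibitory concentrations (MICs). Their inferred categories are the most doubtful.
3. Test screen failures too, since some resist norfloxacin only.
4. Following EUCAST version 15, count MICs over 1 mg/L as resistant, and those over 0.001 through 1 mg/L as I. Verify disagreements by a second method before correcting records, to exclude testing error.
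5. Divide resistant isolates by all categorised isolates. List untested doubtful isolates as "not determined", since their exclusion may bias the percentage.
6. Review the trigger against local zone and MIC pairs, because it is unvalidated and supporting data are sparse.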